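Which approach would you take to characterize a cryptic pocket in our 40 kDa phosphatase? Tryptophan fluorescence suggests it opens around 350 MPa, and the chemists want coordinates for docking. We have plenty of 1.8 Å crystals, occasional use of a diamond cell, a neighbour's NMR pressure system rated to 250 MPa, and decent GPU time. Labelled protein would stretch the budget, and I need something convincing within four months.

I'd use the diamond cell, supported by simulation, because your 1.8 Å crystals are the shortest route to experimental coordinates. Skip the NMR, which stops short of the transition and would need labelling at 40 kDa.

- In month one, book the cell and check that the fluorescence change reverses, since 350 MPa could also cause partial unfolding. Check that crystal contacts leave the site free, and start mixed-solvent or enhanced-sampling simulations.
- In month two, collect at ambient pressure and about 200, 300, 375 and 450 MPa, raising pressure slowly. Load two or three differently oriented crystals at a time for completeness. Look for side-chain movements and new waters, since pressure tends to hydrate cavities.
- In month three, reproduce the best result and dock against the structure plus a few simulation snapshots, removing displaceable waters.
- In month four, soak or co-crystallize the best 20 to 50 fragments at ambient pressure. A bound fragment is the most convincing evidence that the pocket is usable.

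If diffraction vanishes on the way up, hold a fresh crystal overnight at about two-thirds of the failure pressure, then climb again. A lattice can be slow to switch, so a continuous ramp may leave a disordered mixture of conformers. This may not rescue your crystals, but book the cell for two consecutive days so you can try it.

If the crystals still fail or the pocket stays shut, the lattice may be resisting the change. Switch by week eight to another crystal form or to fragment co-crystallization guided by the simulations. Those also make the best main route if cell time falls through, though the chemists should treat a purely simulated pocket as a hypothesis.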